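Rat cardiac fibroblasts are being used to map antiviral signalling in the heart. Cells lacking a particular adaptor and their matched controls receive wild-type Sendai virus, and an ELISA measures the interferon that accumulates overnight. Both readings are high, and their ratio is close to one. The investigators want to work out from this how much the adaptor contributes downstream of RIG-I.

Concluding "nothing" would mistake one stimulus and output for the whole pathway. Each reading reflects both host signalling and the stimulus's own effects, so define R(s,b) = knockout response / control response, for stimulus s and branch b. Finding R = 1 for one pair fixes no other value, however strong the induction. Therefore vary s across wild-type Sendai, established C- or V-deficient strains, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Vary b across NF-κB, IRF7 and IRF3. Several ratios below one, corrected by restoring the adaptor, support a contribution. Such masking rests on one mouse adaptor, so these ratios must decide the rat case.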